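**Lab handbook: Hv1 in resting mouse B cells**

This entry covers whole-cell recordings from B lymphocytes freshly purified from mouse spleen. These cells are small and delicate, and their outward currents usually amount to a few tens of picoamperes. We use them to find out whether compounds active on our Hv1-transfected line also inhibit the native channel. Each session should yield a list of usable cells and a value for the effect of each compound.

A hasty analysis would call most of these cells Hv1-negative, because their currents are small and leak makes their tails reverse too close to zero. It could also understate inhibition by counting leak as drug-resistant current.

1. **Use pH 6.2 inside and 7.4 outside, with strong buffering and impermeant ions.** This favors proton current and suppresses others.
2. **From a −80 mV holding potential, run two-second ramps from −60 to +150 mV at 10–15 second intervals.** Fragile cells appear to handle these better than repeated long steps, although this has not been quantified.
3. **Subtract each sweep's own leak line, I = aV + b, fitted from −60 to −30 mV.** Seals drift, and 2 GΩ passes about 70 pA at +145 mV. Inspect the window for curvature or channel opening, since either spoils the extrapolation.
4. **Measure near +145 mV, averaging two or three stable sweeps.** Strong activation lifts the signal above noise.
5. **Change the bath to pH 6.4, 6.2, 5.7 and back.** Reversible shrinkage, with threshold climbing roughly 40 mV per unit from about −15 mV, is the main evidence of identity. Steps are needed only to quantify thresholds.
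6. **Accept cells on that response, stable leak and baseline, and current well above subtraction error.** Never demand a reversal potential, which is unreliable at this size. Pilot noise and drift set the limits.
7. **At pH 7.4, record plateau I(drug)/I(baseline), using few concentrations per cell.** Time-matched vehicle controls separate inhibition from rundown.
8. **Apply 200 µM ClGBI last.** Washout can exceed 30 sweeps. Losing about 75% of otherwise unblocked current supports identity without proving it.
9. **Check reversal, with and without compound, in the transfected line.** A shift can reveal altered internal pH, though only indirectly for B cells.

These values were borrowed from one tumor model, so verify them in B cells. Because ramps can confuse slower or shifted gating with block, prefer steps and tails in any cell that supports them.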